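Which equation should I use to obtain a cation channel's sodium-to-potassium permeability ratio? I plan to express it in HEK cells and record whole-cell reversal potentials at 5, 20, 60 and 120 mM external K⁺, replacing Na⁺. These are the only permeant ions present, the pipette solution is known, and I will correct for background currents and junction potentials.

Use the Goldman-Hodgkin-Katz equation. It can mislead when permeabilities from other cells supply the voltages for a dye calibration, making FLIPR estimates up to half too small in some HEK cultures. Your electrode measures the voltages directly, and the permeability ratio is the unknown, so that problem does not arise.

With r = PNa/PK, the relation is Erev = (RT/F) ln[([K]out + r[Na]out)/([K]in + r[Na]in)]. Fit it to the corrected reversal potentials at all four concentrations, including 5 mM, and report r.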